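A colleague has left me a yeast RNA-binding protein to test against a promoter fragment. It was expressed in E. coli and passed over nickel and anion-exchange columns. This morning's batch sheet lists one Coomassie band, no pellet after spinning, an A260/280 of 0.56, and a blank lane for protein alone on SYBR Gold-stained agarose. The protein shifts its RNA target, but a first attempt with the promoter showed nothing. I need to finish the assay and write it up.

Gel shifts with bacterially made RNA-binding proteins can understate DNA binding when host RNA remains attached. That requires RNA in the stock, though, and this batch has the absorbance ratio of clean protein with no stainable nucleic acid. It is also soluble and active on its known target. I have no reason to add an RNase digestion or purify it again, so I'll proceed normally.

I'll hold the promoter fragment at a clearly visible amount and raise the protein in twofold steps as far as solubility permits. After 30 minutes in binding buffer, the reactions will go on a native gel beside probe alone, protein alone and the RNA positive control. I'll look for free probe fading as a slower band grows, and repeat the series on another day.

If the probe stays free throughout, I'll believe it. My report will say that binding to this fragment was undetectable, giving the buffer and highest concentration tested, and will make no claim about other DNAs or living yeast.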